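# A "human" SNP result does not rule out a livestock source for CC398

When you trace the host source of bacteria with lineage markers defined in another region, local animal strains can be labelled human. This happens with Staphylococcus aureus CC398 in China, where most livestock isolates, including pig MRSA, type as "human" by the three canonical SNPs. Most of these fall in a regional clade outside the classic European and North American livestock lineage. Taking the result at face value undercounts livestock association and can suggest human-to-pig transmission without evidence for it.

The assay misses this clade because the SNPs mark one branch of the tree rather than the host. The regional clade consists mostly of methicillin-susceptible livestock isolates, but includes some from people. Its members lack a complete human immune evasion cluster, whereas Chinese hospital CC398 MRSA form a separate clade that has one. Adaptation to animals is probably the reason, although the clades also differ in ancestry and sampling. Sampling animals alongside healthy people without farm contact would show whether the regional clade also circulates away from farms.

Read a "human" call only as "outside the classic livestock clade". To check your setting, run the SNPs on local genomes of known animal origin and screen them for the immune evasion genes (scn, chp, sak) and tet(L). Human calls with both an incomplete cluster and tet(L) suggest the regional clade or a similar one. Human calls with a complete cluster fit spillover from people better. Treat gene content as supporting evidence, since other farm lineages also carry tet(L) and other hospital lineages can lack immune evasion genes.

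Then place your isolates in a recombination-masked tree with classic livestock references and regional animal and human genomes, including methicillin-susceptible ones. Map host and gene content onto it. This separates farm and hospital clades that the SNPs lump together. A patient isolate inside the regional clade belongs to a mostly animal group, which does not establish animal exposure or the direction of transmission.

The clade is known from Chinese genomes available by 2019. Check locally how common it is, and don't assume that it carries over to other herds, later years or other countries.

The SNPs still correctly identify the classic livestock lineage, which also occurs in Chinese pigs, and their human call is right for the Chinese hospital MRSA clade. If you only need to know whether an isolate belongs to the classic livestock lineage, use the SNPs. If you need its host association and it types as human, check its regional clade and gene content before assigning a source.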